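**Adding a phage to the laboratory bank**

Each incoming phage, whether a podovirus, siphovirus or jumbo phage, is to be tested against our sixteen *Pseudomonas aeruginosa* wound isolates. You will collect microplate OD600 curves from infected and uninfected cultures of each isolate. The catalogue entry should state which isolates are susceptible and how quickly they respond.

A score ending at the control's plateau would make some jumbo phages look inactive, because they lyse afterwards.

1. Record for 24 hours to capture late lysis.
2. Divide total infected area by uninfected area. Enter ratios below 0.8 as sensitive, a practical cutoff of unproven accuracy.
3. Log when the cumulative ratio first falls below 0.8, keeping speed distinct from susceptibility.
4. Spot dilutions on 0.5% top agar, or 0.3% to help reveal jumbo plaques.
5. Reduced density alone doesn't prove phage multiplication, so catalogue hits lacking single plaques as unconfirmed.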